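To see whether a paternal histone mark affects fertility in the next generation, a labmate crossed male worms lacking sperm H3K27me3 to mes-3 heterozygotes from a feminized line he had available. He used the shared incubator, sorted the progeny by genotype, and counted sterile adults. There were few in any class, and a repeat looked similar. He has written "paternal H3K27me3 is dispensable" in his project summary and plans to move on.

That sentence goes beyond his evidence. How the mothers were feminized matters, because the reported sterility needs homozygous fem-2(ts) as well as mes-3 heterozygosity in the mother. Repeating an unsensitized cross would only repeat the miss. Nor is compensation by the offspring's own MES-3 a good fallback, since sensitized mothers yield mostly sterile heterozygotes when the sperm are unmarked.

He needs a positive control from mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. He should shift L4s to 24 °C, choose GFP-positive daughters that produce no self-progeny, and mate them at 15 °C to GFP-negative males or their heterozygous brothers, both grown cold. The broods remain at 15 °C until scored as adults. Three or more independent experiments should compare sperm types within each offspring genotype.

If that works while his design stays fertile, he can vary feminizer and rearing temperature individually, with maternal temperature history unchanged. Neither factor's role is firmly established. His summary must specify mothers and temperatures, and should leave the wild-type requirement open.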